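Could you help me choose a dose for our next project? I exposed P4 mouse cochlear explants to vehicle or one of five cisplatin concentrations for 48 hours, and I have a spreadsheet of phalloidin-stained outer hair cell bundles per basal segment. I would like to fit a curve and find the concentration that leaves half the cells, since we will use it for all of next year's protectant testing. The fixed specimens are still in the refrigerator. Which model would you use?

Your counts come from phalloidin alone, and your drug is cisplatin, which can leave a bundle behind after the cell body is lost. Those remnants pass as survivors, so the fitted curve could lead you to too high a dose. I would settle the counts before fitting.

1. Restain the stored specimens, including vehicle, for myosin VIIa. Image the same basal segments down through the cell bodies.
2. Working through single planes, accept a cell as intact only if its bundle joins its own body. Record unattached bundles and bundleless bodies separately.
3. Express each explant's intact count as a percentage of the vehicle mean.
4. Fit a logistic curve against log concentration and read off where it crosses 50%, with a confidence interval.
5. Score next year's protectant cultures by the same rule.

The inflation is probably modest, but its dependence on dose is poorly known. Measure the bodiless fraction at every concentration instead of applying a flat discount. If restaining fails, describe your estimate as the concentration that leaves half the bundles.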